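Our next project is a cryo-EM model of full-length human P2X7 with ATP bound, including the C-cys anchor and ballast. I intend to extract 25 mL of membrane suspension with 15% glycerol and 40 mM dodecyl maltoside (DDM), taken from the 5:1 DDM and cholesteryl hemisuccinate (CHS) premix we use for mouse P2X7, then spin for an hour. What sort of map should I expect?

What catches my eye is a stock chosen for one target being handed on to its relative. Close relatives can have different working ranges, and the second then looks worse than it is. The DNA repair enzyme APE1, for instance, barely cuts peptide-bearing lesions in the buffer used for ordinary ones, though it manages in a mildly acidic, low-magnesium mixture.

Your premix is the hand-me-down here. Expect respectable extracellular and transmembrane domains, with little or nothing before the first membrane helix or after the second. You would lose the very parts you want, possibly with no warning until reconstruction.

Human P2X7 needs more CHS than mouse, for reasons still unsettled. Make a fresh stock to give 40 mM DDM and about 17 mM CHS, roughly 2:1 by weight. For a final 25 mL, use 510 mg DDM and 259 mg CHS Tris salt, sonicating the stock until dissolved. The increase applies only at extraction, so use 1 mM DDM and 0.2 mM CHS for affinity purification.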